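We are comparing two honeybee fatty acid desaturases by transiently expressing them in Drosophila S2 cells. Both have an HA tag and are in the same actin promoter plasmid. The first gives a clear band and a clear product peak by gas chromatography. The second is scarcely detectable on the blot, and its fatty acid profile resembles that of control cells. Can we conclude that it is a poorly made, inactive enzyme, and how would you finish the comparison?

Neither conclusion is safe until you have tried both genes in another backbone. A plasmid can limit one coding sequence much more than a related one, leaving too little enzyme to assay. Repeats and transfection controls would never expose this. The evidence for the effect is narrow and may not extend to insect cells, but the following plan tests it in yours.

1. Choose another S2-compatible vector with a different 5′ untranslated region. This choice matters most, so read the actual sequence between promoter and start codon. Move both desaturases across without changing their tags or Kozak sequences.

2. Transfect all four constructs side by side, with at least two DNA preparations each, and repeat on separate days. Blot serial lysate dilutions so that faint and intense bands can both be measured.

3. Correct HA signals for loading. For each vector and experiment, calculate R = second desaturase / first desaturase, and see whether R differs consistently between vectors.

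4. If it does, report that their relative expression is vector dependent. If R comes close to one, drop the claim that the second enzyme is inherently poorly made. If R stays low in both, an intrinsic explanation gains ground, and measuring mRNA and turnover becomes worthwhile.

5. Repeat the chromatography at matched, measured enzyme levels, even if each desaturase needs a different vector. Subtract the product found in empty-vector cells, and include a catalytically dead mutant that accumulates normally to confirm that the extra product requires your enzyme's activity. Better expression may uncover activity, although the enzymes could still differ greatly at equal abundance.

If you cannot reclone, name the plasmid and state that the second desaturase accumulated less from it in S2 cells. Add that this may depend on the construct and does not demonstrate an intrinsic difference.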